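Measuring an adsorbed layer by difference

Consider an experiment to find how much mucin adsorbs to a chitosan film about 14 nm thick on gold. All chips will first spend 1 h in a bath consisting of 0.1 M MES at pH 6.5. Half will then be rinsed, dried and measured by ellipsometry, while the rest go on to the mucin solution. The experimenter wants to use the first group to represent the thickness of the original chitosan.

A measurement by difference needs a reference that has survived its own preparation. Ultrathin chitosan on gold does not survive every bath made in MES. When N-acetylcysteine is coupled to it at 8–20 mg/mL with EDC and sulfo-NHS, the film thins. At 12–20 mg/mL, gold-bound sulfur appears too, and the likely interpretation is that some coating has come away. Such films must be screened for damage before their other signals are interpreted.

The bath in this example contains buffer alone. An hour in 0.1 M MES at pH 6.5 does not change the film's thickness, so the soaked chips represent intact chitosan and the standard procedure applies.

1. Measure the optical constants of each gold substrate before coating. Small substrate differences matter when the film is only nanometers thick.

2. Coat the chips in one session and assign them randomly to the two groups, so that coating variation does not favor either.

3. Give every chip the one-hour soak. Rinse the reference group with water and dry it under nitrogen.

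4. Expose the other group to mucin, then rinse and dry it in the same way. Measure both groups at similar humidity, because chitosan takes up water from the air.

5. Read several positions on every chip with a consistent optical model, and average them to give one value per chip.

6. Subtract the mean reference thickness from the mean thickness of the mucin group. To obtain the standard error of this difference, square the standard error of each mean, add the two and take the square root.

The result estimates the dry thickness gained during the mucin step. Nothing in the reference treatment calls for a search for metal-bound sulfur, so the experimenter should accept the buffer-soaked chips as the baseline and make the subtraction.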